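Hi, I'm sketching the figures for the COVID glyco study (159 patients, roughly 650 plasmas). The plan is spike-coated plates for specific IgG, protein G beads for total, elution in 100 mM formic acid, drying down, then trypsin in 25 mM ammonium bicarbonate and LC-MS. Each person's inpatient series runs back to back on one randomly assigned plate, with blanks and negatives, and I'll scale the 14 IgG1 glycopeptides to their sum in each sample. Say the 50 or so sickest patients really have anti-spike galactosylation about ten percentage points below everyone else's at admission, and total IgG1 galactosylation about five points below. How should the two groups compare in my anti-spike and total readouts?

Scaling the 14 glycopeptides to their sum removes differences in antibody amount and overall signal, and your elution and digestion should leave galactose intact. Plates could still differ slightly in their relative response to individual glycoforms, and each patient's whole series would inherit that offset. To distort the comparison, though, the sickest patients would have to cluster on plates biased in the same direction. With random assignment across roughly eight 96-well plates, you'll average about six of the sickest and fourteen others on each. Both groups share the offsets, so even shifts of a couple of points per plate would typically leave only a fraction of a point in the group difference.

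I'd sketch the admission figure with one dot per patient and overlapping distributions. The sickest group should sit about ten percentage points below the others for anti-spike IgG1 galactosylation and about five below for total IgG1, making the anti-spike gap roughly twice as wide.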